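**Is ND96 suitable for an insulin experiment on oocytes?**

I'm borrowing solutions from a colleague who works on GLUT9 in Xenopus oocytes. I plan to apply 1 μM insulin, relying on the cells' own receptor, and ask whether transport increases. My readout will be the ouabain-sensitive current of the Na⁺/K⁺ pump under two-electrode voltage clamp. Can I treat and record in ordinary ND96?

**Best answer:** Yes. Your colleague has reason to avoid it when testing insulin on urate uptake, since human GLUT9a shows a roughly threefold stimulation in K⁺-free medium that goes unseen in ND96.

Your target, however, is the Na⁺/K⁺ pump, and external K⁺ is one of its substrates. Removing it stops normal forward pumping, so there would be no working Na⁺/K⁺ exchange in which to uncover a hidden response. The 2 mM K⁺ in ND96 supports the very current you want to measure.

Take insulin-treated and vehicle-treated oocytes from one batch, and match their incubation time, temperature and holding potential. Handle them identically beforehand, because internal Na⁺ also affects pump rate. For each cell, record the steady current, add ouabain, and record again. The current before ouabain minus the current after it is the pump current. Compare that value between the groups, and repeat with oocytes from other frogs.

Go ahead with standard ND96 for storage, insulin exposure and recording.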